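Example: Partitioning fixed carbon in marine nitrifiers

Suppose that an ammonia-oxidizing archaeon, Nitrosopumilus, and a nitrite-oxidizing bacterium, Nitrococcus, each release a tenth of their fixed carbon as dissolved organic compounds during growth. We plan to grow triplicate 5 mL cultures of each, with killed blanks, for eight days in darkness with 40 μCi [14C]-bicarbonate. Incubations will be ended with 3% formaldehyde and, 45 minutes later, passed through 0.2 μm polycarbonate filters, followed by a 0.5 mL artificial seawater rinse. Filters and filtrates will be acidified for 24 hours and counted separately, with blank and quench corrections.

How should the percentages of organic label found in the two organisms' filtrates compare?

The filtrate will contain released organic carbon, plus any cells that cross the filter, material lost during fixation and bicarbonate that survives acidification. The comparison changes only if these additions differ appreciably between the organisms.

Cell passage is the clearest asymmetry. Nitrosopumilus rods are roughly 0.2 μm wide, whereas Nitrococcus cells exceed a micrometre. Passage of 5% of archaeal biomass would raise a true 10% to about 14.5%, and doubling the result would require about 11% passage. However, the rods are several times longer than the pores are wide, and fixation stiffens them. Gentle filtration through polycarbonate should retain the great majority, making a small upward bias likelier than a large separation. Counting cells in the filtrate of an unlabelled parallel would establish its size.

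Formaldehyde can also release small intracellular metabolites, which blanks killed at the outset cannot correct for. After eight days, though, most cellular label should be in protein, nucleic acids and lipids, which remain with fixed cells. Leakage might add a few percentage points in both organisms, with no firm reason to expect a large difference between them. The small seawater rinse should cause little osmotic loss.

Residual bicarbonate could matter more for Nitrococcus, which fixes less carbon per nitrogen oxidized. The added label is about 90 million dpm, so fixation of roughly 1% would put 90,000 dpm into released compounds. Thorough acidification with venting for 24 hours should leave much less than that, and the blanks correct for the remainder.

The two percentages should therefore be similar, each near 10% when calculated as filtrate counts divided by filtrate plus filter counts. Both may read slightly high, and an archaeal excess of a few points should not be interpreted as greater release.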